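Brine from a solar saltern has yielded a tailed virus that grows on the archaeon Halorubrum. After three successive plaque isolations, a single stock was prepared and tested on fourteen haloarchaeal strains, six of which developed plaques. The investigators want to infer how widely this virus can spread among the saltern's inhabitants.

Begin with what produces a positive plate. If a stock contains viruses A and B, it can plaque on either one's hosts, so:

Stock's host count = A's host count + B's host count − shared hosts.

Every strain unique to B inflates the range assigned to A. Successive isolations do not guarantee B's absence, and the total of six cannot reveal it. Independent evidence must therefore come from the assayed stock.

Unrelated viruses have different genomes, so assemble its sequencing reads de novo and examine all well-covered contigs. They may also differ in shape, so measure many intact capsids and whole tails by electron microscopy.

If two of each emerge, use the approximation tail length ≈ k × tape measure gene length. Dividing cancels k, leaving tail A / tail B ≈ gene A / gene B. This rule comes from bacteriophages, so the pairing is tentative and requires recognizable genes and tail differences well beyond the scatter.

Lastly, assign hosts by genome-specific PCR of plaques, with uninfected lawns as controls. Until then, the six hosts describe the stock.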